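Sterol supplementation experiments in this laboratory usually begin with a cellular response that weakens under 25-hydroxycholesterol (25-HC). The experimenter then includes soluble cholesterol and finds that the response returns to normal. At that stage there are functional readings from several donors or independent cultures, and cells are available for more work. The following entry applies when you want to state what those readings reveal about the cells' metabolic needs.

1. Measure SREBP-2 target expression in the cells that received both sterols. Cholesterol can undo the repression caused by 25-HC, so you cannot assume that rescued cells are still inhibited. Use qPCR for LDLR, HMGCS1, FDFT1 and DHCR7.

2. Include matched vehicle, 25-HC and cholesterol-only cultures, since these show the baseline and each sterol's separate effect.

3. Express each gene as 2^(−ΔCt), taking ΔCt as target Ct minus reference Ct. Divide by the matched vehicle value so that donor differences do not obscure recovery.

4. Infer probable bypass only when function returns and transcripts remain low. When both return, state that cholesterol counteracted 25-HC and function tracked pathway expression. Extra cholesterol, renewed synthesis and neutralisation of the oxysterol would all look alike, so upstream intermediates remain candidates.

5. Follow an ambiguous rescue with a statin, with and without mevalonate, because this tests the pathway without 25-HC.

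6. Repeat the expression check whenever the cell type, cholesterol formulation or culture length changes. The mechanism is unknown, and evidence across systems is thin.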